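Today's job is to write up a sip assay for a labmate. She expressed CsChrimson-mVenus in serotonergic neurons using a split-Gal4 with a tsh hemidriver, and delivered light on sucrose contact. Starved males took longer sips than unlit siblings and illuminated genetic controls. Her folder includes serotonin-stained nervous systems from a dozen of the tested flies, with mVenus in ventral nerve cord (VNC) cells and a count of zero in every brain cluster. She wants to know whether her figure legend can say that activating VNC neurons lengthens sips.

The brain counts are zero, and they come from the tagged effector in the very flies she tested. That decides the wording.

I would hesitate over a VNC claim that rested on genotype alone. The Trh-Gal4/tsh flip-out, for instance, can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons labeled, and the SEL cells match sugar-responsive neurons in position. Longer sips would then have to be assigned to all three groups together. Her driver is different, and her serotonin stain makes those clusters visible and shows that they lack the effector. There are no leftover brain cells to separate.

So I will do the ordinary analysis. I will summarize sip duration per fly and compare the lit group with each control, using Cohen's d if the values are roughly normal and Cliff's delta otherwise. Inter-sip intervals get their own comparison. The legend can read, "Activating serotonergic VNC neurons lengthened sips in starved males," with her images alongside.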